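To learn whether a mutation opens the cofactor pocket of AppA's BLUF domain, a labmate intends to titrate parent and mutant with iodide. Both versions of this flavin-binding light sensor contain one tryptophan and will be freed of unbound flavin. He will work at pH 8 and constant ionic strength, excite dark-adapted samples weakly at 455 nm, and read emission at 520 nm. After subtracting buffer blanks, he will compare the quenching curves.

His plan is sound. There is a trap in single-tryptophan work on this domain, but it arises with ultraviolet excitation. When excited at 295 nm, the AppA domain emits substantially near 345 nm even if every tryptophan has been replaced. Anyone assigning that band to one residue must therefore measure a tryptophan-free variant first.

He, however, will excite at 455 nm and detect at 520 nm. Those settings report on the flavin. Neither tryptophan nor tyrosine, ionized or otherwise, absorbs that blue light, whether it belongs to AppA or to a stray protein in the preparation. His conclusion also concerns the flavin, so nothing in it rests on identifying an ultraviolet emitter.

For each protein he should subtract the matching blank, correct for dilution and plot F0/F against iodide concentration, where F0 is the intensity without iodide and F is the intensity with it. For collisional quenching, the slope divided by the unquenched flavin lifetime gives the rate constant to compare. He should run the titrations with the two proteins as proposed.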